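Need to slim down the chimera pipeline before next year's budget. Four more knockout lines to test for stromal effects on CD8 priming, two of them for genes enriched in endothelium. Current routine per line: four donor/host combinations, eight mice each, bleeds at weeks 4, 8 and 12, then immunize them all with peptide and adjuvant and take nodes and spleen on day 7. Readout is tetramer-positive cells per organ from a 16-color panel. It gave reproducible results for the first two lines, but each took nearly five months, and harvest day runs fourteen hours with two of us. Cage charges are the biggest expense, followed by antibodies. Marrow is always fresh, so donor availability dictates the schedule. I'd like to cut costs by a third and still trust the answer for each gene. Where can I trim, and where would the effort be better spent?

Screen each line with just two groups, wild-type marrow into knockout and wild-type hosts, and keep eight immunized mice per group. That halves your immunized recipients while preserving the comparison you care about.

I'd also make these changes:

- Bleed once at week 8 and immunize by week 10, provided your earlier data show T cell reconstitution is adequate by then. Confirm chimerism at harvest.
- Run two lines together against ten to twelve shared controls if backgrounds match. Otherwise, keep cohoused littermates.
- Cut to about eight titrated colors: viability, dump, CD3, CD8, CD44, tetramer and both congenic markers. Regate old files first to check that you get the same answer.
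- Order congenic donors for a fixed date, since you now need only wild-type marrow. Frozen marrow also works, but pilot engraftment first.
- Stagger immunizations to give two shorter harvests, with genotypes balanced across days.

Record total node cellularity and add three or four unimmunized chimeras per group, especially for the endothelial genes. Irradiated hosts lacking a vascular gene might fail to trap lymphocytes, and altered entry can look like altered priming. Check that nodes swell comparably over each group's own baseline. If they don't, call that gene unresolved and compare with unirradiated mice.

Spend the remaining savings on independently repeating hits, adding the reciprocal groups and unirradiated controls then. For the endothelial genes, chimeras can't separate endothelium from other radioresistant cells, so follow hits with Cdh5-CreERT2, or start there if you already have floxed mice.

Screening intact knockouts first is cheaper still, but I'd do that only for genes barely expressed in blood cells, where opposing effects are unlikely to hide a hit.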